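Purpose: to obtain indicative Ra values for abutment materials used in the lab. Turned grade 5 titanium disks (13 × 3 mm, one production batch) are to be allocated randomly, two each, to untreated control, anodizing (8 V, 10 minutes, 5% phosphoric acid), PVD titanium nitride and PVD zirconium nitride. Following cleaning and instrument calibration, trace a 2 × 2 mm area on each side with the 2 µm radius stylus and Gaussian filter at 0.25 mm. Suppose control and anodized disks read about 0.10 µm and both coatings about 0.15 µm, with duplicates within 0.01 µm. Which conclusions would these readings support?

At this level of roughness, turning marks account for much of the Ra, so the first consideration is whether the coated disks could have started rougher. That would require all four to have been about 0.05 µm rougher than the other four before treatment. The disks come from one batch and are allocated randomly, and duplicates agree within 0.01 µm, a fifth of the difference between groups. Machining variation large enough to explain the gap should also show up between duplicates, so it is not a credible explanation.

The pattern also fits the processes. Anodizing at 8 V grows an oxide only a few tens of nanometres thick at most, which follows the existing surface. PVD coatings also follow the turning marks, but can add droplets and growth defects that raise Ra. All disks share the same stylus and filter, so the readings are directly comparable, and two disks per treatment with this agreement are adequate for indicative values.

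The readings support recording an Ra of about 0.10 µm for turned and anodized titanium and about 0.15 µm for both nitride coatings, quoted with the 2 µm stylus and 0.25 mm cut-off. Anodizing made no detectable difference, while each coating added roughly 0.05 µm, with no distinction between titanium nitride and zirconium nitride. All four finishes are smooth, falling below the 0.2 µm commonly used as a guide for abutment surfaces.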